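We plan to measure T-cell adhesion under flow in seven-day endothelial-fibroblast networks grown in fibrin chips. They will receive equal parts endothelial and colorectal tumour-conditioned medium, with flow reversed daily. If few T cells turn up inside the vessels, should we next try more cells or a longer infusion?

**Best answer:** You are applying a strong stimulus to something that must function afterwards. Past a certain strength, stimulation can disrupt the response you wanted. In fly salivary glands, a heat-switched gene synchronises DNA replication better after 35 °C than 37 °C, probably because cells recover unevenly from the hotter shock.

Your heat is the conditioned medium. Half or more boosts tumour-vessel markers but deforms networks until they perfuse unreliably, so failed delivery could pass for poor adhesion.

Try one-third from 48 hours, plus a lower fraction, since the evidence comes from one line. Choose by passage of 70 kDa dextran on day seven. Start by dropping supplemental VEGF and FGF at 24 hours, as that dose works on this schedule. Pilot keeping them too, since some labs grow perfusable unconditioned networks that way.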